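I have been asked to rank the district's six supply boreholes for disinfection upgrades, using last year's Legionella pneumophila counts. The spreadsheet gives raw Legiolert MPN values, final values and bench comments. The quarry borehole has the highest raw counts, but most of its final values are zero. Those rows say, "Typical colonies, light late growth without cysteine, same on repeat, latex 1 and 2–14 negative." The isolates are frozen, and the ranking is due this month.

The quarry comes either first or last depending on those zeros, so I need to check them before averaging anything. They rest on two tests that can fail together. Some environmental L. pneumophila are latex-negative and also manage sparse growth without cysteine. The repeat plate argues against nutrient carryover, but it identifies nothing.

I'll relabel those rows as presumptive L. pneumophila and ask for the isolates to be revived. Each needs mip qPCR or duplicate MALDI-MS with at least one score above 2.00. Where either gives L. pneumophila, I'll restore the count and note the atypical behavior. "No identification" leaves the question open. For counts above our action level, I want both methods to agree.

If an isolate proves to be something else, that speaks for only one well. With the old trays gone, I would resample and test several positive wells and any positive dilutions.

I can't simply restore everything, since the pattern is not proof and its frequency here is unknown. Meanwhile, I'll show the ranking with and without the presumptive counts and mark the quarry's position as unresolved.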